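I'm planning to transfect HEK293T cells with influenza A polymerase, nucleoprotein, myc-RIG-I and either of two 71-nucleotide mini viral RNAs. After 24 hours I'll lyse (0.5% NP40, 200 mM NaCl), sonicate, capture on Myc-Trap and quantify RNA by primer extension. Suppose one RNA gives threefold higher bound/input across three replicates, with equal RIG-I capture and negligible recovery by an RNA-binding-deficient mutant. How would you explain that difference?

Let's see what cancels. Dividing each RNA by its own input removes primer efficiency, provided both signals are in the linear range. RIG-I capture is equal, and the mutant rules out sticky beads. Abundance cancels only while RIG-I isn't limiting, which is likely with overexpression, although very unequal inputs would deserve a titration.

Could IFI16 favour one RNA? It would need to discriminate threefold between RNAs of equal length, presumably with the same viral ends. HEK293T cells express little IFI16 relative to our transfected RIG-I, so that is unlikely.

What about binding after lysis? Without crosslinking, RIG-I can pick up RNA in the tube, and the mutant won't reveal that. But both RNAs get identical treatment, so a threefold preference would still require a real difference in their availability or retention. This limits what we can say about where binding happened.

We would therefore conclude that a larger fraction of one RNA associates with RIG-I, most plausibly because its sequence affects folding or release from the polymerase, exposing more triphosphorylated duplex ends. That needn't mean higher intrinsic affinity or stronger signalling. To place the binding inside cells, we would compare against mixed lysates from cells expressing RIG-I and the viral components separately.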